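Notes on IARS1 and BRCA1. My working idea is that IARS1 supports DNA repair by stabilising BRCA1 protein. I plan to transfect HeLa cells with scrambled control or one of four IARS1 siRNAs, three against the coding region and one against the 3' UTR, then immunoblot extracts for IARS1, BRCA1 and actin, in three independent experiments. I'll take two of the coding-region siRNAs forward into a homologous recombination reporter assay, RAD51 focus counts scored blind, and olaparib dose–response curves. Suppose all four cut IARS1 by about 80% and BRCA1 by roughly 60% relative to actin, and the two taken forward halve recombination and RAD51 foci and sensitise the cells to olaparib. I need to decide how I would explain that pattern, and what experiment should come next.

This pattern would mean that IARS1 is needed to maintain BRCA1 levels and normal homologous recombination, but it would not establish that IARS1 stabilises BRCA1. The next experiment should separate BRCA1 production from degradation.

Could the siRNAs be lowering BRCA1 mRNA? Direct off-target silencing is very unlikely, since four different sequences would all have to share it. An indirect fall caused by losing IARS1 is quite plausible, though, and all four would reproduce it. IARS1 charges tRNA with isoleucine, so an 80% depletion could slow translation, trigger the GCN2 stress response and reduce the S/G2 fraction, where BRCA1 expression is highest. Actin is long-lived and would hide a general drop in synthesis. Making less BRCA1 could give the same blots, reporter result, RAD51 foci and olaparib sensitivity as degrading it faster.

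I will run a cycloheximide chase over about eight hours in control and depleted cells, normalising each to its own time zero, with and without MG132. Alongside it I will measure BRCA1 mRNA by RT-qPCR, global translation by puromycin incorporation and cell cycle distribution by EdU and DNA staining.

If degradation explains the whole 60% loss, the half-life should fall to roughly 40% of control. That result, with proteasome dependence and unchanged mRNA and cell cycle, would support stabilisation, which I would confirm by rescuing the 3' UTR siRNA with IARS1 cDNA. An unchanged half-life would point to reduced production.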